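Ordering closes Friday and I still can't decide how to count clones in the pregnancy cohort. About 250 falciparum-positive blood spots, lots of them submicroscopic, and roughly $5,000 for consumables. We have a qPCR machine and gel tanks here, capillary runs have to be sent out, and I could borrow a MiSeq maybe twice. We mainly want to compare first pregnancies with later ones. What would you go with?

I'd order for nested PCR of msp2 and msp1 with fluorescent family-specific primers, and send the products out for capillary sizing. It copes well with low densities, is adequate for comparing two groups, and doesn't depend on borrowed machine time.

Allow roughly $1,000 for extraction and qPCR, $1,300 for polymerase, primers and plastics, and $1,800 for sizing, leaving $900 for repeats. Get a quote before Friday and confirm the facility's dyes and size standard, which should reach about 600 bases or more. Different dyes let you pool the families for each marker, making about 500 injections.

Extract two or three 3 mm punches with Tween and Chelex, and measure density by varATS qPCR. Use 5 µL of extract in the primary PCR and 1 µL of product in the nested round, with about 25 and 30 cycles respectively. Include blanks, 3D7 and a two-strain mixture on each plate, and mix gravidity groups across plates. Fix the peak height and stutter rules beforehand, then take the larger marker count for each woman. Pilot 24 samples in duplicate across the density range, since dropout rises below about 10 parasites per µL.

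Density is the main trap in your comparison. First pregnancies tend to carry more parasites, which makes clones easier to detect, so report results with and without adjustment for density, along with failure rates in each group. Account for age and preventive treatment too.

Amplicon sequencing of cpmp, ama1 and csp in duplicate is better if you need minority clones near 1% or want to follow clones between visits. I'd choose it only with both MiSeq runs guaranteed and analysis help available, because two kits could take over half your money and weak samples still lose clones. If sending out falls through, msp2 on 2 to 3% agarose will give a rough comparison, though it merges similar alleles. Either way, save half of each extract for later sequencing.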